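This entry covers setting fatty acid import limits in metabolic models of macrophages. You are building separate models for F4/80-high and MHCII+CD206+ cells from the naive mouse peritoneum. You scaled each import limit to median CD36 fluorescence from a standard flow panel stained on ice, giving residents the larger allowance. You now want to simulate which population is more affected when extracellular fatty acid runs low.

Cold staining counts only the CD36 exposed on chilled cells, and MHCII-high macrophages display more within 20 minutes at 37 °C. Your limits are probably reversed, since the smaller, dimmer MHCII+CD206+ cells take up more fatty acid probe than residents.

Before simulating, set the provisional order from intracellular CPT1A, mitochondrial potential and Cd36/Pparg transcripts. Do not substitute cell size. Then measure uptake of 5 µM BODIPY C16 in RPMI with 0.5 mM BSA over 20 minutes at 37 °C, and rescale using background-subtracted subset ratios from each mouse. These inform relative import but do not establish oxidation.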